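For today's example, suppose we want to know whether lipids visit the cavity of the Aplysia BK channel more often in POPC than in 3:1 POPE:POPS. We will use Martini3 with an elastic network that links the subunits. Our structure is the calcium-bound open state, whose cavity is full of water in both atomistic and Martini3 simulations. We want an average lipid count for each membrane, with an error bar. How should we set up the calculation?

Most of you would embed the channel, add water and ions, and start counting. For this structure, you would be right.

That approach gets into trouble with the calcium-free channel. Its pore usually dewets in atomistic simulations, yet stays wet in Martini3 with this network and admits little lipid. Keep the water out artificially, and lipid entry jumps while the difference between membranes practically disappears. For that state, you would run every membrane both wet and dry.

But look at which state we have. Calcium is bound, and both resolutions give a hydrated cavity. Ordinary solvation already represents the thing we want to study, so let us go through the work.

First, build the two membranes around the same protein model, with identical network, salt, temperature and run settings. If you hope to say anything about charge, build pure POPE too, because going from POPC to the mixture changes the main headgroup as well as adding an anionic lipid.

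Second, solvate and equilibrate normally, leaving the cavity water where it is.

Third, collect tens of microseconds for each membrane, using independent replicas. The variation among those replicas gives you your error bars.

Fourth, define a counting cylinder that fits the pore. A reasonable choice has a radius of 1 nm and runs 2 nm from the innermost filter residue toward the cytoplasm. Count water, headgroup beads, tail beads and distinct lipids separately, since a visiting headgroup means something different from a tail lying across the pathway. To compare with atomistic numbers, multiply beads by about four to get water molecules or lipid heavy atoms.

Finally, compare the membrane averages against their errors. We will use ordinary solvation throughout and report the result as lipid entry into the open, hydrated pore.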